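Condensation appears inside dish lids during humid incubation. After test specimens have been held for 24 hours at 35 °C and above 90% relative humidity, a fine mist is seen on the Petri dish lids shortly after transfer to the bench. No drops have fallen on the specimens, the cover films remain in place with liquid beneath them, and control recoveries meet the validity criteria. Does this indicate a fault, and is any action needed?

No, this is normal, and the test needs no corrective action or repeat. Air at 35 °C and above 90% relative humidity has a dew point of at least 33 °C, so the thin lids mist over as soon as they cool slightly on the bench.

Condensation would matter if it dripped onto the specimens and diluted the inoculum or washed it out from under the films. Here nothing has dripped, the films are in place with liquid beneath them, and the controls meet the validity criteria, so the results can be reported as usual.

Carry on with recovery promptly, since waiting for the mist to clear only extends the contact time. Keep the dishes level, and move each lid away to the side before tilting it. Leave the incubator humidity as it is, because lowering it risks drying the inoculum.

If a later run produces drops large enough to fall, take out only a few dishes at a time and keep them away from cold draughts. Should a drop land on a specimen, record which one, and repeat it if the film has shifted or liquid has run off the edge.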